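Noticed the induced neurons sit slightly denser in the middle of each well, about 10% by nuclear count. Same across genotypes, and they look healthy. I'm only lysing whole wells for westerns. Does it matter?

No, it doesn't matter for whole-well westerns. Lysis pools the centre and the edge, and a 10% gradient shared by healthy cultures of every genotype won't bias your comparison. Carry on, scraping the whole well and loading equal total protein as usual.

It probably comes from the medium swirling at plating, which draws cells inward. If you ever want more even wells for imaging, slide the plate back and forth and side to side after seeding, then leave it level for about 15 minutes before moving it to the incubator.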